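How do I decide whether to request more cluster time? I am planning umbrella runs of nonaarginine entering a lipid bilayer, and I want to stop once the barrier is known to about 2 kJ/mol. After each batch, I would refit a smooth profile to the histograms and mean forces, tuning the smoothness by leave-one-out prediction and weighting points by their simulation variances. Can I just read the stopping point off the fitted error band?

Change the fit first. If your smoother is a Gaussian process, learning its kernel while holding the noise at the simulation variances collapses the length scale for this system. Expect around six times the error and double the uncertainty you would get by inferring the noise, which makes a poor basis for a computing request.

Write the covariance as C = K + blockdiag(σf²I, σd²I), where K is the squared exponential covariance of values and derivatives. Leave both the histogram noise σf and the force noise σd free. Marginalize the window offsets, then run the No-U-Turn sampler on the logs of both noise terms, the length scale and the amplitude. Use the leave-one-out score plus log priors broad enough to allow noise well above your estimates. This takes minutes. Combine the average conditional covariance with the covariance of the conditional means to get your band.

That band shrinks as data accumulate, which you should confirm by withholding some. It still tends to be too tight, so base your request on the new fit and aim comfortably below 2 kJ/mol.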